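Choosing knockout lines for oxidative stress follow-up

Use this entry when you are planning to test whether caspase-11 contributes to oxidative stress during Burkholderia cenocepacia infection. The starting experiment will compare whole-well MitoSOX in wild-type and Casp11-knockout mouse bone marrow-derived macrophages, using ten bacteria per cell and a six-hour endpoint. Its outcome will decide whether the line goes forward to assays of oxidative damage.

1. Run every group both with and without 5 mM glycine, beginning an hour before infection and continuing throughout. Wild type otherwise lyses more than the knockout, so equal fluorescence would be poor grounds for dropping the line. Under glycine, the knockout reads lower.

2. Include uninfected wells in each medium. These supply baselines and reveal any shift in fluorescence from glycine alone.

3. Collect endpoint supernatants for lactate dehydrogenase, to verify that glycine has leveled lysis across genotypes. Percent release equals 100 × (sample − uninfected)/(fully lysed − uninfected).

4. Stain all wells together to keep loading comparable. Use 2 µM MitoSOX in imaging solution for 30 minutes at 37°C and 5% CO₂, followed by a PBS wash and a 510/580 nm reading in imaging solution.

5. Scale to untreated cells and apply two-way ANOVA, with Holm's correction to account for multiple comparisons.

6. Record both outcomes, since a difference in protected cells need not hold in unprotected ones. If the knockout falls below wild type at matched lysis, report caspase-11 dependence under glycine and take the line forward.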